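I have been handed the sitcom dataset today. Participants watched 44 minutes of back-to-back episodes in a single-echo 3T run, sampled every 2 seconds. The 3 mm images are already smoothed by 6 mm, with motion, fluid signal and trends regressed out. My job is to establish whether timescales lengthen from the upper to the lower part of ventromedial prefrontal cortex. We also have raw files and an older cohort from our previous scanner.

Moving downward also takes me toward the sinuses. My instinct says that noisier voxels should decorrelate faster, making any gradient conservative. But smoothing suppresses thermal noise, and what remains there may be slow. Worsening signal could produce exactly the gradient we hope for.

I need a temporal signal-to-noise map, so I will recover each voxel's mean from before denoising and divide by its temporal standard deviation. Next I will fit a·exp(−bt) + c to autocorrelations spanning about 100 seconds. Decay time is ln[a/(0.1 − c)]/b, with a flag wherever c ≥ 0.1.

Not every lab sees longer decay at lower tSNR, so I will plot ours. The deciding analysis is to regress tSNR out of each cohort's decay map separately and correlate the leftovers. If the gradient appears in both, it is reproducible beyond tSNR, though not necessarily neural. If it vanishes, I cannot separate it from signal quality.

I will also compare with visual cortex at matched tSNR, relying on rank because the seconds could double between scanners.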